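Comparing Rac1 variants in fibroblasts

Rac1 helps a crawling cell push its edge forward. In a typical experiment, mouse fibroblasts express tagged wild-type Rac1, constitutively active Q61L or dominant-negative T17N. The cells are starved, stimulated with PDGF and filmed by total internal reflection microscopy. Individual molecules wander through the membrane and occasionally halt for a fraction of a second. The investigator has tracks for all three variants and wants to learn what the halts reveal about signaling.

A halt can result from binding to any slowly moving partner, including the exchange factor that switches a GTPase on. Dominant-negative mutants such as T17N work by holding on to exchange factors. If those factors are often trapped, the inactive mutant may halt more than the active one, making it a poor negative control.

KRAS provides the model. After EGF, its activator SOS1 can spend about twice as much time trapped as its effector BRAF, which probably accounts for inactive S17N outranking active KRAS. Support is narrow and reports conflict, so use the following procedure to check whether Rac1 behaves similarly.

1. List the partners on both sides of each variant, such as Tiam1 upstream and PAK downstream. Track them under the same PDGF treatment. This step matters most, because their mobility shapes the expected ranking.
2. Estimate trapping as Σ pᵢfᵢ, where pᵢ is the share of time in each free or bound state and fᵢ is that state's trapped fraction.
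3. Use starved or receptor-inhibited wild-type as the low reference.
4. Image below one molecule/µm², before stimulation and at matched times afterward, since variants may peak at different times.
5. At 33 ms per frame, retain tracks of ten frames or more and detect stays of at least five frames within a 50 nm radius. Check these starting values against localization precision. Report trapped time divided by tracked time, event frequency and zone size.
6. As a separate measure, classify molecules as immobile if their 200 ms diffusion coefficient lies below the 95th percentile for fluorophores fixed on glass.
7. Compare each variant's distribution of zone sizes with those of its partners. Single events and halt durations are unlikely to identify a partner.
8. Image variant and partner in two colors, comparing area-normalized pair distances against an inert membrane protein. Measure GTP loading by pull-down.

A heavily trapped variant that carries little GTP and colocalizes with its activator is probably bound unproductively upstream. Deplete that activator before calling it the cause.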